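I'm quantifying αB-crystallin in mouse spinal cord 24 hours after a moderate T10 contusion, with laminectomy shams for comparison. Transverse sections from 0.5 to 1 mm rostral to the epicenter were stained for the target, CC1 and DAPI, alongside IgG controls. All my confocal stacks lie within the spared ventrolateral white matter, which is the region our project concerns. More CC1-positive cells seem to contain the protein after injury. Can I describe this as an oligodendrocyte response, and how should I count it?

Yes, you can use CC1 as usual, provided the counts bear out your impression.

The time to worry about CC1 is when you score grey matter near a recent contusion. Neurons there can become CC1-positive by 24 hours, making a neuronal protein look induced in oligodendrocytes. The evidence for that is limited, but it warrants NeuN and SOX10 co-staining in those regions. Your stacks are all in white matter, away from those neuronal cell bodies, and CC1 remains usable there after injury. An ordinary analysis will do.

1. Match the sections by distance from the epicenter, use the equivalent levels in shams, and sample the same part of the tract in every mouse.
2. Code the files so that you score them blind, and confirm that acquisition settings were the same for both groups.
3. Set a positivity threshold for αB-crystallin with the help of your IgG controls, and keep it fixed throughout.
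4. With the target channel hidden, mark each CC1-positive cell body that surrounds a DAPI-stained nucleus. This keeps bright target signal from influencing which cells you select.
5. Reveal the target and score each marked cell in individual optical sections, since a projection can superimpose signal from a neighbouring process.
6. For each mouse, divide the number of double-positive cells by the number of CC1-positive cells. Record CC1-positive cell density too, because cell loss can shift a percentage.
7. Compare the groups using the mouse as the unit of replication, and show each animal's value with the estimated difference and its confidence interval.

If the increase holds, report that a larger proportion of mature oligodendrocytes in spared ventrolateral white matter express αB-crystallin 24 hours after contusion. Name the region in that sentence, since it is what you sampled. You do not need another round of staining to support it.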